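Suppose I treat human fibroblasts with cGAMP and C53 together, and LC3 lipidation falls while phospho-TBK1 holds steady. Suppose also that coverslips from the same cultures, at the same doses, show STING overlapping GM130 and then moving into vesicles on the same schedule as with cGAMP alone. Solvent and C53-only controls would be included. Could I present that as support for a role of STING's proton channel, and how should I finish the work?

The natural first move is to compare LC3-II between cGAMP alone and the combined treatment, and here that is the right comparison.

It becomes misleading when C53, present from the outset, prevents STING from getting to the Golgi. This happens in fibroblasts and U2OS cells, and a phospho-TBK1 band can conceal it. Experience differs among research groups, which is why each needs to look at its own cells and dose. Your supposed coverslips do exactly that. STING arrives and departs on time, so failed transport does not explain the missing lipidation, and you have no need to stagger the additions.

Quantify LC3-II against a loading control on unsaturated blots, and compare the cGAMP-induced increase with and without C53 across independent repeats. Use your solvent and C53-only samples as the respective baselines. Show phospho-TBK1 and the images alongside.

Blocked proton flow would be the likeliest reading, although C53 might also change STING's shape or its contact with the lipidation machinery. Keep the combined treatment and present the result as support for channel dependence.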